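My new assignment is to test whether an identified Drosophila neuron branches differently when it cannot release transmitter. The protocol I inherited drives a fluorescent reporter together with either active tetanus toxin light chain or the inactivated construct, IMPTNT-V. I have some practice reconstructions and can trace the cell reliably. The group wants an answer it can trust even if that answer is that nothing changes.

What would let me say that nothing changes? Matching counts in these two groups would not, because both constructs might have moved the arbor. IMPTNT-V is not guaranteed to be inert. Support for that worry is thin, and residual activity is only a suspected cause, but even a slight shift could mask a subtle phenotype. Two groups would do if I cared only about a huge effect.

I will therefore add flies with neither construct, keeping driver, reporter and background identical. For dendrites and terminals separately, I will put confidence intervals on active minus reporter-only, inactivated minus reporter-only, and active minus inactivated.

The second of these tests my control. A nonsignificant difference is not enough, since its interval has to rule out shifts of a meaningful size. Should both toxin lines depart equally from baseline, I could be seeing either residual activity or a nonspecific effect of expression.

I also need to check that brighter cells are not simply showing me more twigs. Before blaming any change on lost activity, I will repeat the experiment with Kir2.1.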